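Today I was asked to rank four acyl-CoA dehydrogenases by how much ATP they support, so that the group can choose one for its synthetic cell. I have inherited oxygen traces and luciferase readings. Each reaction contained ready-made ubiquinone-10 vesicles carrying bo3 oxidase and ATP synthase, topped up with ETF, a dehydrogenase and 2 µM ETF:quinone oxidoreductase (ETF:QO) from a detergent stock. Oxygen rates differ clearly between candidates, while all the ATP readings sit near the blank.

A quick ranking would reject all four enzymes for what may be a membrane fault. ETF:QO added to finished vesicles can impair ATP synthesis from around 0.5 µM, probably by leaking protons, while electrons still reach oxygen. These reactions had four times that much. The limit varies between preparations, so I will titrate our stock into an ATP assay driven by NADH and NDH-2.

Above all, I need vesicles that receive ETF:QO before the detergent comes out. I will hold 400 µL of liposomes (10 mg/mL) in 0.5% cholate on ice for 10 minutes, then add ATP synthase (200 µg), bo3 (35 µg) and ETF:QO (120 µg) successively. After 15 minutes at 4 °C in 500 µL, I will desalt cold, pellet (100,000 × g, one hour) and resuspend in 200 µL.

Once their NADH-driven output matches that of vesicles without ETF:QO, I can rank the candidates by gramicidin-sensitive ATP from 5 mM substrate. A slow dehydrogenase may still give none, so I will report turnover alongside each result.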